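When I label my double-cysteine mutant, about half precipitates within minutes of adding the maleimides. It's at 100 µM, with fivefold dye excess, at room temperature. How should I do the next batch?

Drop the protein to 20 to 30 µM and label at 4 °C, using about 1.5 dyes per cysteine. Such rapid precipitation most likely comes from hydrophobic dye or a local slug of solvent hitting concentrated protein.

Add the dye in small portions with gentle mixing, keeping DMSO below 2%. Use pH 7.0 to 7.4, 150 to 300 mM salt and 10% glycerol. Leave it for two hours to overnight, quench with DTT, spin, and purify by size exclusion.

Test small aliquots first, including one with DMSO alone. If that clouds, reduce the solvent. If only the dye does it, switch to a more soluble, sulfonated one. Should that fail too, add a stabilising ligand or label the single mutants to find which site needs moving.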